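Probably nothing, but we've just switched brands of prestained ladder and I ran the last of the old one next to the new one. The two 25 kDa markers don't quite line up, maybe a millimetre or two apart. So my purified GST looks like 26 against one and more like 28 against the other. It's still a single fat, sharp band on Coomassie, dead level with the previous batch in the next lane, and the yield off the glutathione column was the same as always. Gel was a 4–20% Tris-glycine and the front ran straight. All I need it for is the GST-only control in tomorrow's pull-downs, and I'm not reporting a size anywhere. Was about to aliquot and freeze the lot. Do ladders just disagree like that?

Yes, they do. The attached dyes alter how prestained proteins migrate, and each manufacturer uses its own proteins, dyes and calibration, so a millimetre or two between brands is normal. GST is about 26 kDa, and a single sharp band level with your previous batch is better evidence than either ladder. Go ahead and aliquot and freeze it, keeping tomorrow's portion on ice in the fridge.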